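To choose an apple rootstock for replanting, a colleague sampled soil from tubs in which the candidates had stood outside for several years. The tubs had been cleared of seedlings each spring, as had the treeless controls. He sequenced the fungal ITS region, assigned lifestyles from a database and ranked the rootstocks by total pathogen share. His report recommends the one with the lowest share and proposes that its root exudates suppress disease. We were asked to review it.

We cannot yet tell whether this ranking concerns apple pathogens. The database label covers attackers of any plant, including the moss that spring clearing would leave behind. Rootstocks of different vigour cast different shade, so a lone moss parasite might vary enough to set their order. Treeless tubs are more exposed, and a fungus could be absent there without ever depending on apple.

We request three revisions before any work on exudates. First, for each rootstock contrast, divide every taxon's difference in average relative abundance by the total pathogen difference. Second, confirm the principal taxa and tabulate their documented hosts. Third, recalculate the ranking, effect sizes and any diversity measures after omitting the dominant taxon and specialists on other plants, and present both versions.

Should the advantage disappear, it must be described as the omitted fungus's response. That remains relevant if the fungus attacks apple, but gives no clear support for the recommendation if it attacks only moss. We have no direct evidence of moss involvement here, so he should record its cover and test moss and apple roots separately.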